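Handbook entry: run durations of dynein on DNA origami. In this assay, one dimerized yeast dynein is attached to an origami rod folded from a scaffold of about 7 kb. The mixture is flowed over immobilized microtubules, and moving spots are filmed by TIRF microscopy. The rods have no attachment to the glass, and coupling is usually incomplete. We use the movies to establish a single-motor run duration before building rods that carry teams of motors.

The rod adds negligible drag, but it can still lengthen measured runs. A visible run ends only when the motor escapes the microtubule, and a slowly diffusing rod gives a detached motor longer to rebind. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. Over tens of nanometers this is far shorter than a camera frame, so consecutive runs merge.

1. Plan for about 1.5 times the bare duration. Choose movie length, illumination and microtubule length to capture the tail even if the mean doubles. The factor is a tentative one for kinesin-1 with kilobase DNA, so measure your own for dynein.

2. Label rod and motor in different colors, and score colocalized runs separately. This matters most, because uncoupled motors may dominate a pooled average. They also provide a control in the same chamber.

3. Fit both groups with the same minimum duration, so that detection limits cannot create a difference. Resample the runs in each group and refit to bootstrap the ratio τ_cargo/τ_bare.

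4. Calculate p = 1 − τ_bare/τ_cargo, the probability that the rod turns an escape into an unseen rebinding. A ratio of 1.5 requires a p of only one third. This assumes brief gaps and an unchanged intrinsic detachment rate. Merged runs remain exponential, so fit quality cannot exclude them.

5. Confirm that velocity is unchanged and that rods alone do not stick to microtubules, since slower stepping or sticking could also prolong events. Then try a smaller rod or higher salt, either of which should shrink the ratio if rebinding is responsible.

6. Report both durations, because the rod value may be an inflated zero-load reference. Do not carry the factor over to anchored tethers under tension, where recoil exposes detachments as backward slips unless they are too small to detect.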